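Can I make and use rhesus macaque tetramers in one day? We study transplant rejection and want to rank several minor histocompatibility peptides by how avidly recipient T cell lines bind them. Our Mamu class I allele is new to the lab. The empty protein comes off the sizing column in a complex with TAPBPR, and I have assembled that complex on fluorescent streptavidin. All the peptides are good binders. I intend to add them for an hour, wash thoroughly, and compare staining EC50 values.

A same-day ranking could mistake an incompletely loaded reagent for weak T cell recognition. TAPBPR loosens the groove's grip on peptide, so good binders do not necessarily evict it quickly. On mouse H-2Dd, it is still attached after an hour and raises the EC50 by a factor of two to three. Thorough washing removes only the chaperone that has already let go.

That estimate rests on one peptide, and HLA-A*02:01 can finish within an hour, so your allele could behave either way. You have already shown that it binds TAPBPR when empty, so start with overnight loading at 4 °C, using ten moles of peptide per mole of MHC monomer.

Next, block with a tenfold molar excess of biotin for an hour at room temperature. Wash each preparation separately on a 100 kDa filter with about 1,000 volumes of PBS. On SDS-PAGE, the 45–50 kDa TAPBPR band seen in a no-peptide control should be missing. Otherwise, load longer, verify peptide binding and rewash. Then titrate alongside refolded and irrelevant-peptide tetramers. Shorten loading only if a time course shows that the band disappears completely sooner.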